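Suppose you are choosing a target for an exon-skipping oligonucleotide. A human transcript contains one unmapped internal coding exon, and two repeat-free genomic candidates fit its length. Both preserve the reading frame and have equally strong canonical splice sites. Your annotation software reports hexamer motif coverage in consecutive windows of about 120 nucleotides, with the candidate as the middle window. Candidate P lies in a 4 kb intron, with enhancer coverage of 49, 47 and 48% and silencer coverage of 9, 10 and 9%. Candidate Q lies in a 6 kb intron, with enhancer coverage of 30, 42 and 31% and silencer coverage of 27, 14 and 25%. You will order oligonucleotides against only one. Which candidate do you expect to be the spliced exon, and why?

Length, reading frame and splice site strength are tied, so the motif profiles have to carry the choice. P has more enhancer and less silencer in its middle window, 47 and 10% against Q's 42 and 14%, which makes it tempting. But the spliceosome meets each candidate within a continuous stretch of RNA.

As P is transcribed, activating SR proteins should find about as many sites upstream and downstream as within the candidate. Their binding would do little to mark its boundaries, and when bound on the intronic side they can even hinder splicing. Repressors have few sites anywhere, so nearby decoy splice sites would be poorly suppressed. P could easily leave with the surrounding intron, and its flat profile looks like regional base composition.

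As Q emerges, enhancer coverage rises by 11 to 12 points and silencer coverage falls by 11 to 13, and both revert afterwards. That should concentrate activators between the splice sites and repressors outside them, helping the machinery pair those sites across the exon. It is also the pattern you would expect if selection had maintained an exon there.

Could Q still be discarded at that step? Its 14% silencer coverage is no strong objection, since real exons contain silencers too. Its longer intron hardly matters either, because both introns are long enough that recognition should occur across the exon. Once spliced in, neither candidate would shift the frame, so that offers no further distinction.

The software could also mislead. Overlapping hexamers make coverage noisy, and the two scores are partly linked through composition, so they are not independent votes. Still, Q differs from both flanks in the expected direction, and repeats are excluded as an explanation. Noise would undermine P's small absolute advantage more readily than Q's larger contrast.

I expect Q to be the exon and would order against it. I am fairly confident, though this remains a prediction from sequence. Before ordering, I would confirm it by sequencing one RT-PCR product spanning the known neighbouring exons.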